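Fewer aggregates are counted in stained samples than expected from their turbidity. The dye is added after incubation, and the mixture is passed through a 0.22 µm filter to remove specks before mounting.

The filter is almost certainly removing your aggregates. Anything large enough to make a sample turbid or be counted under a microscope will mostly be caught by a 0.22 µm membrane, and even thin fibrils are retained because they are long and tangled. Filter the dye solution and buffer before they meet the protein, then mount the stained sample unfiltered.

For the next attempt, resuspend the sample gently just before taking an aliquot, since large aggregates settle quickly. Use a wide-bore, low-binding tip, and avoid spinning or vigorous vortexing, which can pellet or fragment them. Mount a fixed volume with a spacer, allow the same settling time for every slide, and count at preset positions through the depth of the chamber. Some membranes bind dye, so discard the first few drops when filtering it.

To confirm the cause, split one stained sample, filter half, and compare the turbidity and counts of both halves. Read turbidity at a wavelength the dye doesn't absorb. If both fall after filtration, you have found the loss. Earlier counts from filtered samples will need repeating, because the loss depends on particle size and can't be corrected with a single factor.

If the specks return, mount a blank containing only buffer and dye. Specks there point to precipitated dye or dirty glass, so make fresh dye, try a lower concentration and clean the coverslips. Specks that appear only with protein may well be small aggregates that belong in your count.

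Should unfiltered counts still look low, compare fluorescence with DIC or phase contrast in the same field. Visible but unstained particles suggest material your dye doesn't report, such as amorphous aggregates with an amyloid dye. Turbidity also depends strongly on particle size, so a few large clumps can give a substantial reading. For an independent measure of how much has aggregated, spin a separate aliquot and measure the protein left in the supernatant.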